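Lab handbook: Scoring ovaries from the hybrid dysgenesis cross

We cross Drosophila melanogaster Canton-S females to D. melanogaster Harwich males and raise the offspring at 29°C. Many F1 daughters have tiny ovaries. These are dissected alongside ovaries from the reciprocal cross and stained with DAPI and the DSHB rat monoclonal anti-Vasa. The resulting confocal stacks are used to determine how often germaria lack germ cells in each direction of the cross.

1. Read the parents' species off the vial, because this determines whether the stain is suitable. The monoclonal does not bind simulans Vasa, which can be the only form detectable through stage 3 in melanogaster–simulans hybrids. Those flies require an antibody validated on both species. Canton-S and Harwich are both melanogaster, so continue with the monoclonal.

2. Inspect the reciprocal daughters first. Their germaria should be well populated, so bright labeling shows that fixation and staining worked.

3. Keep imaging settings the same for both groups, so that the microscope does not create a difference between them.

4. Examine the full depth of each germarium, using DAPI to find its outline. A single plane can miss a few surviving cells.

5. Count a germarium as empty when it contains no Vasa-positive cells. The antibody recognizes the product of either parental allele, so the ordinary interpretation of germ cell loss holds.

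6. Report empty germaria over total germaria for each cross. Include the antibody and your selection rule, because skipping the smallest ovaries would understate the loss.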